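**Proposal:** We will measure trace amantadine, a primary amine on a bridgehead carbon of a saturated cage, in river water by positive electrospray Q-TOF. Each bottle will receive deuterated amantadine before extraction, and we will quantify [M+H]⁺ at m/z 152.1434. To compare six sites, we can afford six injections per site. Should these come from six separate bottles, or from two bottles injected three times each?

**Review:** Uneven recovery would be the common concern, but the deuterated standard corrects for it. Any replication scheme also assumes that detection leaves the molecule in the form being counted. Energetic conditions can convert susceptible compounds into related ones, and repeats won't retrieve that signal. The easily oxidised aminoindoline known as indapamide impurity C can appear mainly as [M+H−2H]⁺, at 147.0917 instead of 149.1073, and then needs retention time to distinguish it from its aminoindole degradant.

That requires an easy way to lose two hydrogens. Amantadine has no hydrogen on the carbon bearing its nitrogen, and no ring poised to become aromatic, so [M+H]⁺ is the right ion.

Spend the injections on variation in the river. Collect six independent bottles per site, inject each once in random order, and quantify 152.1434 against the internal standard as proposed.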